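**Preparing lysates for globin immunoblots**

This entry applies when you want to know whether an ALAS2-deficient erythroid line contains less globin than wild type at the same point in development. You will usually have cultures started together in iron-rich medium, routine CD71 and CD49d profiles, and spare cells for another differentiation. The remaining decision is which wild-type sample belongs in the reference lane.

Heme-starved, iron-loaded erythroblasts can lose both CD71 and CD49d while remaining immature, so matching these markers can mismatch stages.

1. Rank cultures on blinded cytospins by size and nuclear condensation, because color depends on heme. Evidence for the reversal is limited, so check every line.
2. Restage after differentiation with 1 mM 5-aminolevulinic acid. Recovery ties a lag to heme deficiency.
3. Load unsorted wild type harvested earlier, when it looks no more mature than the mutant. Delay alone is then unlikely to explain a remaining globin deficit.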